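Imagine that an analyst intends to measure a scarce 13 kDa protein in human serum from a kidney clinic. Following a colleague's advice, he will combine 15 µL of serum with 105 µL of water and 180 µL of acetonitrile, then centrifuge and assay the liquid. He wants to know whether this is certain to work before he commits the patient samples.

1. Is his starting point sound?

Yes. At this twentyfold dilution, water with 60% acetonitrile precipitates most abundant protein while small, scarce markers mostly remain soluble.

2. Would buffering make it safer?

No. PBS or 50 mM phosphate at pH 7.5 brings the markers down at lower solvent percentages, removing the separation.

3. Is his own protein guaranteed to stay dissolved?

No, individual proteins can depart from the group. He should spike spare serum with intact target, process it identically, and measure target and albumin in supernatant and pellet. If the target stays dissolved and albumin precipitates, he should proceed.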